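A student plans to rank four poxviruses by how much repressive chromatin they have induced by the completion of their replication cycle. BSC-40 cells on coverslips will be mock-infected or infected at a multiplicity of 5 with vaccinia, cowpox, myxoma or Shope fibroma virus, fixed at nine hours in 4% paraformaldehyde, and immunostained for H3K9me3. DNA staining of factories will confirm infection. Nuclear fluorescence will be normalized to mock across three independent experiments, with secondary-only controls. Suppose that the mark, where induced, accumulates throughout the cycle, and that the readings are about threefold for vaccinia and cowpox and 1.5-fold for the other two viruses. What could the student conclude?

If this ranking turned out wrong despite clean controls, where would I look? Mock cells establish the baseline, secondary-only wells establish background, and factories show that viral DNA replication has begun. None tells me how close each virus is to finishing its cycle, which is the endpoint the student wants to compare.

Vaccinia and cowpox are orthopoxviruses, generally well into late expression and assembly by nine hours. Myxoma and Shope fibroma are slower leporipoxviruses, whose cycles extend considerably longer. Since the mark accumulates throughout the cycle, fixing everything together captures a smaller share of their eventual response.

Could that explain the whole gap? The increases above mock are 2 and 0.5, a fourfold difference. As a rough illustration, if the orthopoxviruses had accumulated 80% of their final increase and the leporipoxviruses 20%, all would finish at 3.5-fold. With a later start to DNA replication and a cycle perhaps twice as long or more, I find that plausible. A real difference may remain, but these readings cannot separate it from delay.

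The student can conclude that vaccinia and cowpox have induced more H3K9me3 at nine hours, but cannot rank the viruses at completion. I expect the leporipoxvirus readings to rise later, and the gap may narrow or vanish. I would run one-step growth curves in BSC-40 cells, stain parallel coverslips at roughly 9, 12, 18, 24, 36 and 48 hours with time-matched mocks, and compare intact infected nuclei when each virus's yield reaches its plateau.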